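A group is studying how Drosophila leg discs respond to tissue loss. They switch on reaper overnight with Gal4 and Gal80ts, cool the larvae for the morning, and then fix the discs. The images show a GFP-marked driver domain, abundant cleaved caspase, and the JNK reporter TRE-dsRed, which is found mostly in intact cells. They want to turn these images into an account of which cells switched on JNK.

After overnight induction, many caspase-positive cells will be far into apoptosis, when transcriptional reporters can be depleted. Their darkness cannot establish that JNK stayed off.

Consider a responding cell that activates caspases at time a. Its reporter becomes visible after a delay d and, if the cell is dying, disappears at time a + L. With pulse length P and recovery R, its age at fixation is P + R − a. It is therefore labeled only when

d < P + R − a < L.

Fixing too early violates the left inequality. A long pulse pushes early responders past the right one. Survivors escape this apoptotic loss, so they can appear to be the only responders. A short pulse narrows the spread of a, and recovery carries those cells into the visible interval.

Accept less killing, then. Try 6 h at 30 °C, and fix after 0, 6, 12 and 24 h at 18 °C, alongside shifted controls lacking reaper. Map the response when caspase-positive cells show the clearest reporter signal.

This model is a simplification. Six hours each of pulse and recovery is a qualitative guide for hid and puc-lacZ in wing discs, so let the series decide for legs.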